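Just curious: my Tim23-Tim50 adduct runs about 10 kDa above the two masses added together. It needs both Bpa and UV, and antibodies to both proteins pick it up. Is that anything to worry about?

No, that's normal. Crosslinked proteins are branched, so they often run more slowly than their summed masses predict, and 10 kDa is well within the usual range. Dependence on both Bpa and UV, together with recognition by both antibodies, is good evidence that you have the Tim23-Tim50 adduct.

For the expected size, add the apparent masses of the free proteins on the same gel, including any tags, which may close some of the gap. The offset can also change with gel percentage or Bpa position, so don't be surprised if another site gives a slightly different band. I'd label it with its apparent mass and carry on.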